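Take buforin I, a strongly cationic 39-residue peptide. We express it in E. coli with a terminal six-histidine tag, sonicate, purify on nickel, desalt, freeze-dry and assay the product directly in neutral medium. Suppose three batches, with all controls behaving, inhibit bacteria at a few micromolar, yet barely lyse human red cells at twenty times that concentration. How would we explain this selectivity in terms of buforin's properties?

Nickel purification and desalting were developed mainly for folded proteins, and they assume that the product separates cleanly from both host material and small solutes. Buforin I is a small, flexible fragment of histone H2A with a net charge of roughly +12, so it could carry bacterial nucleic acid or lipopolysaccharide through the procedure. These polyanions would tend to mask its activity. To create false selectivity, however, they would have to suppress haemolysis across a twentyfold higher dose while leaving antibacterial potency at a few micromolar, about where the free peptide is expected to act. That is unlikely.

Leached nickel or residual imidazole could also inhibit bacteria, but roughly hundreds of micromolar nickel or many millimolar imidazole would be needed. Even a nickel ion on every tag would supply only a few micromolar, and desalting removes most free material. The tag itself is largely uncharged at neutral pH, so it adds little to the charge already present.

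The selectivity can therefore be explained by the peptide's own properties. Its lysines and arginines concentrate it on anionic bacterial surfaces, including lipopolysaccharide or teichoic acids, and on membranes rich in phosphatidylglycerol and cardiolipin. The outer leaflet of a red cell is mostly zwitterionic and is stiffened by cholesterol. Lysing it generally takes substantial hydrophobic insertion, for which this very polar peptide, with its proline-interrupted helical region, is poorly suited. Its shorter derivative, buforin II, is understood to enter bacteria with little lysis and bind nucleic acids, and a similar action is plausible here, although these assays do not establish it. The result supports a window of at least about twentyfold between bacterial inhibition and appreciable haemolysis for the tagged peptide.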